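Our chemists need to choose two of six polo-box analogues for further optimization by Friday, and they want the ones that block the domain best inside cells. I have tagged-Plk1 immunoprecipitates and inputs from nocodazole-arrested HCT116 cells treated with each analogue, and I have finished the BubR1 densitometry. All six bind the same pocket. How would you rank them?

Co-precipitation reflects priming phosphorylation as well as domain availability. BubR1 recovery can roughly halve without competition, probably because Plk1 inhibition weakens Cdk1, so your ranking could be distorted.

Reprobe for self-primed PBIP1/CENP-U. With R as its background-subtracted, phosphorylated band divided by bait, rank by 1 − R(analogue) / R(vehicle). Advance analogues that preserve input phospho-PBIP1 and spare its recovery on a validated, binding-competent resistant Plk1 bait. Losses there are indirect or off-target. Labs report inconsistent results, so check BubR1 on that bait too.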